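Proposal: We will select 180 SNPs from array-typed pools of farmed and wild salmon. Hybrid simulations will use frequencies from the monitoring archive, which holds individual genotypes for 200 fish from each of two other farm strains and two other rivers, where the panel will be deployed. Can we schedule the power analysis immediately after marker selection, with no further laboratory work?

Review: I looked at whether the validation reuses a fallible step from the discovery stage, since it could then endorse that step's errors. Sequencing a PCR band, for instance, seems to confirm that a bacterium carries a gene even when both results come from a trace of stray DNA.

The corresponding danger is that pools exaggerate Fst, probably partly through undetected rare alleles, and that further pools repeat the exaggeration. Power is overstated only if those frequencies enter the simulation, however. Yours come entirely from individual genotypes, in populations that had no role in choosing the markers. A SNP that the pools flattered will simply show its ordinary worth there.

The schedule is sound. Individually typed populations need no pooling adjustment, so use the archive frequencies as they stand and begin simulating as soon as the panel is chosen.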